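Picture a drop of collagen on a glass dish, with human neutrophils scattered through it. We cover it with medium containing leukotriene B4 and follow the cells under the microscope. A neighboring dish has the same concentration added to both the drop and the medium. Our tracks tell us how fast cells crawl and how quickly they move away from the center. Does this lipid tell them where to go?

You might subtract the neighboring dish's outward velocity. But cells sense free attractant, and if collagen captures some, that dish has a gradient too. You would be subtracting part of your answer. This explanation remains untested, so check that dish for drift yourself.

Now prepare two more dishes. One gets no attractant. Its outward velocity should be almost zero, and that is what you subtract. The other gets attractant only in the drop, which should send cells inward. Keep the equally dosed dish for measuring speed gained over untreated cells.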